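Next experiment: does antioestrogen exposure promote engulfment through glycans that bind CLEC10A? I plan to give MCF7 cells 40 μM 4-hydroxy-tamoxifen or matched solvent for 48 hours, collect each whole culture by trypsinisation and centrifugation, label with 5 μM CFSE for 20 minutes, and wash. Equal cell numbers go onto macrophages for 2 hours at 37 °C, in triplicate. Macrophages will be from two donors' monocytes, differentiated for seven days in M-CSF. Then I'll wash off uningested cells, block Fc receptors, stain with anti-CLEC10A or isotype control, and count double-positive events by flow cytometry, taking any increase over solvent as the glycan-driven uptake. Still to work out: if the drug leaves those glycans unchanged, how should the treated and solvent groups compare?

Let's hold the glycans constant and ask what else differs between our tubes. At 40 μM, 4-hydroxy-tamoxifen is far above the level needed to block the oestrogen receptor, and 48 hours should kill or badly damage many MCF7 cells. Because we collect the whole culture, we keep those cells, while the solvent sample is mostly healthy. Equal numbers therefore don't give us equivalent targets.

Dying cells expose phosphatidylserine, and M-CSF macrophages clear them efficiently through receptors unrelated to CLEC10A. That background won't cancel, and it could easily be as large as any glycan effect. Staining for CLEC10A only tells us that a macrophage carries the receptor, while the isotype only checks staining specificity. Added after uptake, neither tests the route.

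Dead cells may also label less brightly with CFSE, which would shrink the difference, but at 5 μM many should remain detectable.

So with unchanged glycans, we should still expect more double-positive events in the treated group, and we can't call that increase glycan-driven. To isolate that component, we should block CLEC10A before and during coculture, using a blocking antibody or GalNAc against matched controls, measure target death with Annexin V, and include both a sublethal dose and targets killed comparably by another means.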